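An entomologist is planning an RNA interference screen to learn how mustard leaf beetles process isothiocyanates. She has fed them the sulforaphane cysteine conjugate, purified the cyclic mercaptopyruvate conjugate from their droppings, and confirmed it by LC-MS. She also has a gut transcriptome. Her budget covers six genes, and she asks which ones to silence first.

Before choosing genes, search fresh crude extract for an earlier peak at m/z 295.025, 0.984 Da below your product's [M−H]−. This 4-amino analogue retains the cysteine nitrogen and can spontaneously become your product during purification. Transamination gives the same endpoint, so the isolated compound cannot select a gene family.

Feed conjugate made with [¹³C₃,¹⁵N]cysteine. If the analogue gains four daltons, prioritize enzymes that oxidize amino groups. If it is absent even from fresh samples and short incubations, and turnover needs a keto acid, choose aminotransferases. The evidence comes from one beetle species, so check yours.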